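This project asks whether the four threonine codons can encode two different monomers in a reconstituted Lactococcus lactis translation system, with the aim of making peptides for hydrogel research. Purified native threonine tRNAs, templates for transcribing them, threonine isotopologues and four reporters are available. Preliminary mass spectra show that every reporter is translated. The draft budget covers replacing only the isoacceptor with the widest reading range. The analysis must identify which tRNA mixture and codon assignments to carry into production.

**Primary condition.** We will extend the budget to transcribe every competing threonine isoacceptor, and pair this set with hyperaccurate S12 ribosomes. Replacing just the widest reader would pit a weak transcript against fully modified tRNAs, which can capture its codons without pairing perfectly. Greater ribosomal accuracy is unlikely to repair that imbalance. In E. coli, it excludes third-position G:A pairs (anticodon base first) while permitting C:A. It is still needed, because transcripts can invade one another's codons on ordinary ribosomes.

**Input control.** Each tRNA will be charged separately with a unique threonine isotopologue. A portion of the pool will undergo derivatization, nuclease P1 digestion and mass spectrometry to establish that the charged species are equally represented.

**Reactions.** Each codon's reporter will be translated for 30 minutes at 37 °C with every competitor at about 5 µM. Free threonine and its synthetase will be excluded, since recharging would break the link between label and tRNA.

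**Calculation.** Where peptide masses fall within four daltons, natural isotope contributions will be subtracted. The share for tRNA i will be Iᵢ/ΣI, using corrected intensities for all competitors. We will report the leading reader and its strongest rival, paying particular attention to the A-ending codon.

**Assignment.** Codons will go to their dominant readers, subject to obtaining the predicted product mass from a template that combines them. Some codons may remain too evenly shared to use.

**Production check.** Non-canonical monomers can alter competitiveness, so fidelity will be reassessed with them at 10–15 µM per tRNA. Any reader that loses its codon will be raised toward 30 µM. We will allow for losing roughly three quarters of the canonical yield.

**Limits.** The rationale comes from leucine and valine in E. coli translation in vitro, and information on hybrids is sparse. To check that it transfers, we will put the originally budgeted mixture through the same assay on the same ribosomes.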